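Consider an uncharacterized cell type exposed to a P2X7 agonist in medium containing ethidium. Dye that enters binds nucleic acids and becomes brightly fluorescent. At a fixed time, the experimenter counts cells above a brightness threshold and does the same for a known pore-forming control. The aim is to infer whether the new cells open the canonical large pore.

In a simple model, signal grows as F = kP(t − d), where P is permeability, d is opening delay, and k reflects dye concentration and brightness. Threshold H is crossed at t = d + H/(kP). Every cell crossing before the endpoint scores identically, so matching counts need not mean matching P or d. Onset times must therefore be compared. Moreover, P for small ethidium does not determine P for larger cations, which may be zero. Hence, record the larger TO-PRO-3 too, in both cell types. Antagonist-sensitive uptake of both dyes supports the pore, although their differing charges preclude an exact size cutoff.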